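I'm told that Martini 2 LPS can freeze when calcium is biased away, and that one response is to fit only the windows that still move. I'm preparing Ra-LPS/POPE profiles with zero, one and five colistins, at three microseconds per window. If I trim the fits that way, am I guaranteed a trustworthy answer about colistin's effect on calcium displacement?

No. Trimming is the first thing to try, but it may fail. Colistin brings freezing on at milder depletion, so your three systems may share no usable mobile range. Even with one, the stiffening may remain. Freezing is its likely source, but the calcium, electrostatics or peptide parameters could produce it directly.

Start by plotting mean lipid A phosphate root-mean-square fluctuation against calcium density for all windows, with an unbiased, colistin-free run as the benchmark. Check candidate fitting windows and slow ones for pinpoint spots in headgroup water density over the third microsecond. Report comparisons using frozen windows as confounded, then refit over a single range where all three systems match the benchmark. A difference that survives is unlikely to come from freezing, and stands as a Martini 2 result.

To say more, you need another force field. Expect CHARMM36 to soften slightly with one colistin, although a disagreement won't establish which model is right. Try the refit, and make any claim about real displacement wait for independent agreement on direction.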